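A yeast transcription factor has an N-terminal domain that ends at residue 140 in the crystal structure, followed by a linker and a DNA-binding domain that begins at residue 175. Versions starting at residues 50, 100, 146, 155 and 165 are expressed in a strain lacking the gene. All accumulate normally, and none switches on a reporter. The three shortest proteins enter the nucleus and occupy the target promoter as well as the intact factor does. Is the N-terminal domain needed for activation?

Inactive truncations can mislead when every cut leaves part of a folded domain behind. The remnant may disable the protein, and activity may return once it is removed. Here, however, three constructs begin beyond residue 140, so the remainder has already been tested alone at several endpoints. Its promoter binding also indicates that it folds. The ordinary reading therefore stands. Report that the data support a requirement for the domain in activating this reporter, and proceed to short alanine substitutions at conserved positions in the full-length factor.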